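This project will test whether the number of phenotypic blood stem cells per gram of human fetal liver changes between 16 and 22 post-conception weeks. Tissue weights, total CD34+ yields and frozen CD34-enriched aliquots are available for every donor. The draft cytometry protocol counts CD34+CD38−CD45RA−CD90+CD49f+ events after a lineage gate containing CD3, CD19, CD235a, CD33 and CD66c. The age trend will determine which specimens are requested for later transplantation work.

Fetal liver CD34+ cells in this age range express both CD66c and CD33 broadly, and positive cells may outnumber negative ones. Excluding them as committed could undercount stem cells. If the loss varies with age, it could also create or conceal a trend. We will therefore settle the lineage gate before fitting any model.

1. Pilot aliquots spanning the age range will be stained with every lineage antibody in an individual channel, together with the five stem cell gating markers. CD201 and GPI-80 will be added if space permits.
2. All samples will receive Fc block. Fetal fluorescence-minus-one controls will define positivity, even where this makes the dominant peak positive. Adult blood mononuclear cells will provide an intensity comparison.
3. Signals will be scaled as asinh(x/cofactor), with the cofactor chosen to keep background unimodal. Equal numbers of live singlets per sample will enter one UMAP, and fetal clusters will be checked for contributions from multiple donors.
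4. Each lineage signal will be projected onto the CD34+CD38−CD45RA− region. Overlap with stem markers will be confirmed on two-parameter plots for each donor, and continuous staining will be summarized by intensity and percentage.
5. The deciding quantity will be the number of phenotypic stem cells rejected divided by the number present before exclusion. It will be counted for each antibody and directly for their combination. CD66c and CD33 will remain descriptive markers unless losses are negligible at all ages.
6. Input will equal target events/(gate frequency × viability × CD34 purity × recovery), using the rarest gate to be reported, which may be the double-negative one.
7. Stem cell frequency among CD34+ cells will be multiplied by CD34+ yield per gram, log-transformed and regressed on age, with one value per donor. The draft gate will appear as a sensitivity analysis.

Prior evidence is sparse and qualitative, so all planning frequencies will come from our pilot. Questionable staining will prompt checks of titration, unmixing and clone. These counts will not establish engraftment capacity.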